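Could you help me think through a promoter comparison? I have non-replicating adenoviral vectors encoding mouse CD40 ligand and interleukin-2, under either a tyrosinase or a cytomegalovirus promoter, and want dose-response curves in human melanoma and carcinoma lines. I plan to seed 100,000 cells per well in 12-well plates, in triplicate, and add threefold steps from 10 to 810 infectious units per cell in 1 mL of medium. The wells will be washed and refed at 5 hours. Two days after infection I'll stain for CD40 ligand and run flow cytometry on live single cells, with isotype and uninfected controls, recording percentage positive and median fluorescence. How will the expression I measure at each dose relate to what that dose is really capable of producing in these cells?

Let's start with how the vector reaches the cells. A 12-well plate has about 3.8 cm² per well, so our 1 mL stands roughly 2.6 mm deep. Adenovirus is about 90 nm across, barely settles, and diffuses at roughly 4 µm² per second. In five hours it travels about 0.4 mm, whereas crossing the full depth takes days.

If we let the cells capture every particle that touches the bottom, diffusion delivers only about 10 to 15 percent before the wash. Convection will add some, while incomplete cell coverage and scarce receptors will subtract some. Over 48 hours, the same estimate gives roughly 35 to 40 percent. Late arrivals have less time to express, and some vector decays, so we might gain two- to threefold in effective delivery by leaving it on. That is about one whole step of our dilution series. Infectious titres have their own delivery losses, so these fractions don't translate directly into genomes per cell, but the cost of washing early remains.

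We should also ask what saturates. Once nearly every cell is positive, that percentage cannot reveal lost vector, although median fluorescence can keep rising. The cytomegalovirus vector may reach this ceiling at high doses, while the probably weaker tyrosinase vector stays sensitive to delivery.

So we should expect the measurements to understate what each dose can produce, with curves shifted toward higher doses by roughly two- to threefold and the largest shortfall below saturation. Most of the vector will leave with the wash. Comparing promoters within a line remains reasonable below the ceiling, because both suffer the same loss. To approach each dose's capacity, we can infect in about 0.3 to 0.4 mL with rocking, then top up without washing, and compare that with the five-hour wash at a low and a middle dose.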